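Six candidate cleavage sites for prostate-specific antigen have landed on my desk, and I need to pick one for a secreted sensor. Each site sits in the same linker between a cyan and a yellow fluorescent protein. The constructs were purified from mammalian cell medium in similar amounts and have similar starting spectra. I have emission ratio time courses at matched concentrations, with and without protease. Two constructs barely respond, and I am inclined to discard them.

When a site is scored through activation of a trypsin-family zymogen, the signal depends on how much activatable enzyme the scaffold provides. Omitting trypsinogen's acidic propeptide can then make a good site look bad, and I would put that segment upstream before rejecting anything.

My sensors are fluorescent protein pairs, however. Cleavage changes the signal directly, with no zymogen to activate and no propeptide to restore. I will subtract the untreated drift, rank the initial cleavage rates, discard the two weak responders, and take the fastest forward.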